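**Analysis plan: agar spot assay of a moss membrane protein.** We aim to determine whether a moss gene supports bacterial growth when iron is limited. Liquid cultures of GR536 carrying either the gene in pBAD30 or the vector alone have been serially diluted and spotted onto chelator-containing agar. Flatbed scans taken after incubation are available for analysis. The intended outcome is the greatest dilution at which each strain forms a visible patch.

**Control qualification.** Scoring will wait until the vector-only strain has been shown to be a fair comparator. Intact pBAD30 promotes ϕ80 prophage lysis in this host, and cloning into it can reduce that effect. A faint patch could therefore reflect cells lost before spotting, which a final scan cannot reveal.

We will repeat the plates with plasmid-free and inactive-insert strains, adding iron-replete agar and omitting ampicillin for plasmid-free cells. Weakness confined to the vector-only strain will be treated as a probable artefact.

**Supporting measurements.** Liquid cultures will be read every six minutes, and linear traces examined for stalls below OD600 0.25. Samples from that period will provide viable counts and supernatants for spotting on sensitive soft-agar lawns. Titre per millilitre will equal plaques multiplied by fold dilution, divided by millilitres spotted. We will not assume that effects in liquid are equally large on agar.

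**Decision rule.** A failed comparator will be replaced by the inactive-insert strain if that strain resembles the plasmid-free host and shows no collapse. Complementation will require better growth than the qualified controls specifically on iron-limited plates.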